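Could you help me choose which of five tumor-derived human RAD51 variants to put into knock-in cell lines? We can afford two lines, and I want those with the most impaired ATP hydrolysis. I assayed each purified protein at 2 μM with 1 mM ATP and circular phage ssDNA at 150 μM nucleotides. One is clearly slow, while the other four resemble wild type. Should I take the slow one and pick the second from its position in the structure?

The ATPase rate of wild-type human RAD51 passes through a maximum as ssDNA is added, and then drops. Variants do not necessarily drop with it. At your 75 nucleotides per protomer, a protein with little more than half the normal turnover could look unaffected, so you cannot yet rank these five.

1. Repeat the comparison with 6 μM nucleotides, which gives three per protomer. This is the change most likely to alter your shortlist.

2. Titrate all six proteins, keeping 2 μM protein and 1 mM ATP. Use 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides. Dismiss no variant until you have compared it with wild type near the wild-type maximum.

3. Sort the curves by peak position and height. A low peak in the normal position, which more DNA cannot rescue, argues against weak binding and marks a good candidate for you. A peak displaced toward more DNA suggests faulty binding or assembly, which would complicate your cell phenotypes. For such a protein, recheck its concentration, measure binding independently and report the entire curve.

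4. Examine the rates with little or no DNA. High basal activity reduces fold stimulation, so record absolute rates too.

5. For proteins sharing an optimum, fix DNA there and vary ATP from 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] as the protomer concentration. Your screen at saturating ATP could have missed a severalfold change in Km.

6. Choose your two using kcat and kcat/Km, and assay their strand exchange before ordering the lines. Slow hydrolysis can coexist with proficient exchange.

The evidence for this masking is narrow, and the reason for the decline is unknown. Your own titrations will show how much it matters for these variants in your buffer.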